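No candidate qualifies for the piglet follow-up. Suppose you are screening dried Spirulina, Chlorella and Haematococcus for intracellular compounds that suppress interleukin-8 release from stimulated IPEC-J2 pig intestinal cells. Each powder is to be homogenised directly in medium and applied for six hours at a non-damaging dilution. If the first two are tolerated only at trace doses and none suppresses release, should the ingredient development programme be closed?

Revisit the doses first, because inactivity at trace levels says little about an extract's potential. In IPEC-J2 cells treated for eight hours or less, Spirulina and Chlorella are tolerated at about 10 to 1,000 times higher doses when washed before homogenisation. Haematococcus gains little or nothing. Production lot could account for that contrast, so examine all three.

Make each powder up to 10% w/v in isotonic medium. Reserve half, and wash the rest twice by low-speed spinning, retaining the liquid. Restore its volume and extract both portions the same way. Compare extracts, washes and medium on one plate for six hours, using tenfold dilutions from 1% to 0.0001% powder equivalent. Locate where rounding and detachment begin.

Where washing changes nothing, keep the original screening result. Where it helps, compare the extracts at equal protein content after subtracting the medium's contribution, and attribute a vanishing benefit to lost material. For each lasting benefit, note both limits and repeat the interleukin-8 assay at half the new one. Washing can discard useful compounds too, so advance only those preparations that suppress release while the cells remain healthy.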